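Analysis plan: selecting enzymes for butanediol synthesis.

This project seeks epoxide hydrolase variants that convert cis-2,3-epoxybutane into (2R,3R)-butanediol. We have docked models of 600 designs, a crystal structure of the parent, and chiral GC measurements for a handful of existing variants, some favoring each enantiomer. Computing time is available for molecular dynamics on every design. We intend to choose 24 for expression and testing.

We will screen by counting near-attack conformations. Such counts become unreliable when the reacting atoms carry bulky or conjugating groups, such as phenyl rings, whose clashes and orbital alignment emerge near the transition state. Here each epoxide carbon carries only a methyl group and a hydrogen. Counting is a useful screen for such a small aliphatic substrate, so quantum chemical transition-state models are unnecessary.

1. We will prepare each design with substrate and nucleophilic water bound, assigning protonation states from the mechanism.
2. We will define a reactive frame before examining any results. Our working definition requires the water oxygen to lie within about van der Waals contact of an epoxide carbon, aligned for backside attack, with the catalytic hydrogen bonds intact. Both carbons will have identical criteria.
3. We will simulate the parent and measured variants first, checking that the setup recovers their preferences. Their errors will indicate which differences are too small to rank.
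4. Every design will receive several independent runs with different starting velocities, because a single run can remain trapped in one pose. Equilibration frames will be discarded.
5. We will count qualifying frames at each carbon. Attack inverts that center, so opening at the (S) carbon gives the wanted (R,R)-diol.
6. We will calculate ee ≈ (N wanted − N unwanted)/(N wanted + N unwanted), where N is the frame count. Uncertainty will come from resampling whole runs, since neighboring frames are correlated.
7. We will rank by predicted ee, adding runs for close contenders. Designs that seldom reach either reactive geometry will be flagged, since their ratios are noisy and they may be slow.
8. We will express the best 24 and measure conversion and ee by chiral GC alongside the parent and an enzyme-free control. Those measurements will determine the final choice.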